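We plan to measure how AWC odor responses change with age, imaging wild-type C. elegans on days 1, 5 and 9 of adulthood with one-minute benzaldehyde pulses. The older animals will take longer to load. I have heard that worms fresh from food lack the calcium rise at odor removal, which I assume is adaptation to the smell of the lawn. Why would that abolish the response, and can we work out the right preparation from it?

Adults taken directly from food give no evident rise after a one-minute pulse, and adults held without food respond. The suppression requires the kinase CMK-1, since mutants lacking it respond in either condition. That does not establish adaptation, however. Bacterial odors might be responsible, but internal nutritional state would fit as well, so you cannot count on a quick rinse.

The design follows from what enters each trace. First, the measured peak reflects both age and time off food. Second, that time is a sum:

time off food = time on a food-free plate + loading time + time in the device before the pulse.

Third, slower loading increases this sum for old worms, which could disguise a decline with age. It follows that you should fix the total, shortening the plate time when loading takes longer.

Laboratories disagree about the feeding effect, and it need not be equal at all ages. Compare about ten fed and ten food-deprived animals at each age, trying several waits. Then choose a total that gives reliable day-1 responses and apply it to all three ages.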